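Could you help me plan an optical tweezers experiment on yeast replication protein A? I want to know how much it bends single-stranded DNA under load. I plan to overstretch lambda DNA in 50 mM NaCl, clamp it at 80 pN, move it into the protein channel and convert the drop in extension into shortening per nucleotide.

Start by making a true single strand. Hold the duplex at 50 pN while the exonuclease activity of T7 DNA polymerase removes the complement. Then return to your measurement buffer and 80 pN, and record extension before and after adding near-saturating protein.

Overstretching alone leaves the complement attached. At your force and salt, APOBEC3G shortens melted duplex about ten times more than it shortens a lone strand. That excess is unproven for replication protein A, but you shouldn't assume it is absent. Base your bending estimate only on the digested tether.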